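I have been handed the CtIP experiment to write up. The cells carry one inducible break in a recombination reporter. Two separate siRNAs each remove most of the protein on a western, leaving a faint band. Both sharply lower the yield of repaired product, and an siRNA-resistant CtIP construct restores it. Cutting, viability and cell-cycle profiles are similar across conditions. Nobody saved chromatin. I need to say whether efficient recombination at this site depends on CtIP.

Does that faint band matter? It would if repair had been normal. A little remaining protein can be enough for one break, and I would then need occupancy and local activity over time before calling CtIP unnecessary.

But repair fell. Whatever CtIP remains was plainly too little to sustain this outcome, so there is no negative result for it to explain. I do not need to ask anyone for chromatin.

My questions are the ordinary ones about specificity. Two siRNAs and a rescue make an off-target effect unlikely. Similar cutting means the cells had comparable opportunities to repair, and the viability and cell-cycle data cover the obvious indirect explanations.

I will divide the repaired product in each condition by its matched non-targeting control, summarize across independent transfections with confidence intervals, and show the rescue beside the blot. Then I will write that efficient recombination at this reporter depends on CtIP. The size of the defect belongs to this knockdown, and complete loss might do more, but the conclusion holds with the data I have.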